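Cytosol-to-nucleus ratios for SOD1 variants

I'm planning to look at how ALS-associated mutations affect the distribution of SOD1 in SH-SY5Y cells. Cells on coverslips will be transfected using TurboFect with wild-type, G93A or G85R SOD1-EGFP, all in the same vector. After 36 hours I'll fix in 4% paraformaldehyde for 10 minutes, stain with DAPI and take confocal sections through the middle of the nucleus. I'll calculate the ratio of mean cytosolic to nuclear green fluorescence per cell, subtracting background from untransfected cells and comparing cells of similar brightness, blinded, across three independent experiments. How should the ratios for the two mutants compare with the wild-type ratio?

Let's start with wild-type SOD1, which folds into a stable dimer and occupies both cytosol and nucleus. G93A and especially G85R are more prone to misfolding. That exposes normally buried hydrophobic sequence, which can promote CRM1-dependent nuclear export and binding to cytosolic chaperones. Both effects deplete the nucleus.

Could the tag hide this? Our fusion is about 43 kDa as a monomer and 86 kDa as a dimer, so a monomeric mutant might enter the nucleus faster. But faster diffusion only evens out the compartments, and it would have to outrun export and retention to erase the difference. Free EGFP would also pull ratios towards one, though substantial cleavage is unlikely. Bright inclusions could inflate our cytosolic mean, but they should affect a minority of moderately expressing cells at 36 hours, and we can score those separately.

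So we should expect both mutants to have higher cytosol-to-nucleus ratios than wild type, with visibly dimmer nuclei. G85R will probably shift at least as much as G93A, which retains more native structure. The planned comparison should detect this, although the ratio alone won't distinguish export from cytosolic retention.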